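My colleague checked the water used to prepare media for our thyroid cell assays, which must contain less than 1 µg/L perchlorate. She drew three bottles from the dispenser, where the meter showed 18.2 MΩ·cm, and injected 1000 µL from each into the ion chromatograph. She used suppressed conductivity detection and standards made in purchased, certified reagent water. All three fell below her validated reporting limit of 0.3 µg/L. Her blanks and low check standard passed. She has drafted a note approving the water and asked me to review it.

Approve the water and keep her analysis as it is. A resistivity of 18.2 MΩ·cm means that the samples contain almost no dissolved ions, so reagent-water standards are the right comparison.

The same procedure would deserve suspicion if she had sampled the tap that feeds the purifier. Everyday amounts of chloride, sulfate, nitrate and carbonate give a large peak in a big injection, and its tail distorts the small perchlorate peak. Results around 1 µg/L can then come out 30–50% low. The shortfall increases with injection volume and as perchlorate decreases, so a precise result just under a limit can conceal a failure. Labs do not all find the same loss, and anyone testing tap water should check it by dividing the response of a similar, perchlorate-free water spiked at the limit by that of an equal clean standard.

Her bottles lack the salts that cause this. Samples and standards will behave alike, and the large injection simply provides useful sensitivity. The review therefore needs only the normal steps.

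1. Verify that the calibration covers both the reporting limit and the 1 µg/L specification, and that the standards were in date.
2. Confirm that samples and standards used the same loop, eluent and integration settings.
3. Inspect the blanks and the low check standard, which show that the system was clean and could detect a small peak.
4. Examine each sample trace at the perchlorate retention time to make sure the software overlooked nothing.
5. Record each result as less than 0.3 µg/L, together with the date and resistivity, and sign the note.

There is no need for a comparison of injection volumes, matrix-matched standards or a recovery factor. Cartridge cleanup would have nothing to remove and would only add handling. Her conclusion that the water meets the specification stands.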